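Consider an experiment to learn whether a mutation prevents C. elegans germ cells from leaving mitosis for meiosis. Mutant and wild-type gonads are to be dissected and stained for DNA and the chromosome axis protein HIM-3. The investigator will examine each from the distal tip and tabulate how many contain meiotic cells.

Germ cells can enter meiosis without detectable HIM-3, as happens in *gld-1(q485) gls-1(ef8)*, so its absence alone never establishes a block. For an unfamiliar genotype, add REC-8. Keep this panel if HIM-3, REC-8 and nuclear shape agree, and repair the staining if wild type also lacks HIM-3. If only the mutant lacks it while nucleoplasmic REC-8 falls and crescents form, verify penetration and stain for phosphorylated SUN-1. A positive zone shows entry; without one, suspend judgment and try another marker. Reserve "blocked" for gonads with nucleoplasmic REC-8 throughout and no meiotic morphology or marker staining.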